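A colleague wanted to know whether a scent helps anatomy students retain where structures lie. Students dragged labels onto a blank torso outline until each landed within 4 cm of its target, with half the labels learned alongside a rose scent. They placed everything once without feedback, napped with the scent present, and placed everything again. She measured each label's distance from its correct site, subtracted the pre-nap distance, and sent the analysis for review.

The 4 cm allowance lets students finish training with their own slightly misplaced sites, and those are presumably what the scent reactivates. Subtracting distances loses direction: a label 3 cm off that slips 2 cm sideways gains only about 0.6 cm of error. She should therefore measure drift, the straight-line distance between each label's pre-nap and post-nap placements. After confirming that pooled drift is smaller than final error for most students, she should test each student's unscented-minus-scented difference in mean drift against zero as a group. Accuracy belongs alongside it, because a firmly retained site can be wrong.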